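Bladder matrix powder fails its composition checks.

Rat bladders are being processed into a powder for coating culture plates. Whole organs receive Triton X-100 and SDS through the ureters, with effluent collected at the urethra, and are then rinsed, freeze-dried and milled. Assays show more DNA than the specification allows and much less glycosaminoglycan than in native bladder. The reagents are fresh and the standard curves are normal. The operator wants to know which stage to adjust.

Likely cause: The bladders are filling during perfusion. Compared with free outflow, this leaves about two to three times the DNA and removes much of the collagen and glycosaminoglycan. Prolonging SDS under these conditions sacrifices further glycosaminoglycan for little gain.

Remedy: Trim off the apex before connecting the next batch, since the organ's shape is irrelevant once it is milled. Feed both ureters at a total of 3 ml/min and let effluent escape unhindered from the cut. Reopen or extend the cut at any sign of ballooning. Use 1% Triton X-100 for 6 hours, deionized water for 1 hour and 1% SDS for 2 hours, then wash with deionized water for 24 hours.

Verification: Evidence is sparse and does not extend to powders, so assay tissue before and after milling alongside native controls. Sections should show near-native thickness and no nuclear staining. If DNA still exceeds 50 ng/mg dry weight despite good drainage, consider a nuclease treatment. Check an extract for cytotoxicity before coating plates. Bladders from larger species need their own validated settings.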